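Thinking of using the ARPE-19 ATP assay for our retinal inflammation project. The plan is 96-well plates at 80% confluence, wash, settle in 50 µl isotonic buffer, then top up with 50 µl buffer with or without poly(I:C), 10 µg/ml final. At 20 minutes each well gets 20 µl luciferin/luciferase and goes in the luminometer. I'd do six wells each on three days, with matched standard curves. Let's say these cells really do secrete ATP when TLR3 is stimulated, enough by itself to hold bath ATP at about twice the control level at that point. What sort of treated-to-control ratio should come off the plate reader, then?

Luciferase light is essentially proportional to ATP over the nanomolar range you'd expect in the bath, so a doubling should carry through unless something else adds ATP to one group.

The candidate I'd think about is cell rupture, because cytoplasmic ATP is millimolar. Very roughly, 20,000 cells with a few femtomoles each would give several hundred nanomolar if they all emptied into 100 µl. Losing even 1% could therefore add several nanomolar, which you would see. To inflate your ratio, though, poly(I:C) would have to rupture extra cells within 20 minutes, and there's little reason to expect that. You're adding an ordinary signaling dose of a polyanion, without a transfection reagent, and it has no detergent or pore-forming action. Where it does kill cells, that requires uptake and death signaling, with membranes generally failing hours later. Your measurement will be long finished.

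Washing and pipetting can release some ATP too, but both groups get the same wash, settling period and 50 µl top-up, so that is already part of the control level you're comparing against. The 20 µl of reagent disturbs and dilutes both equally. Breakdown by ectonucleotidases is also accounted for, since your twofold figure describes the ATP actually present at 20 minutes.

Subtract the cell-free blank, convert with the matched standard curves, and calculate a ratio for each day from the six-well means. Absolute values may shift between days, but the treated-to-control ratio should come out at about 2.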